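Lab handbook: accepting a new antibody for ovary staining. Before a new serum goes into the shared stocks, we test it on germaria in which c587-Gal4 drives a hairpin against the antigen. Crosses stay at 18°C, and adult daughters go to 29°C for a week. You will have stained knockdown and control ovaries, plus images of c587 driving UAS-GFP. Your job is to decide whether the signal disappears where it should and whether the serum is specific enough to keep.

Do not require the lost signal to match the GFP pattern. RNAi can remove protein from cells with no visible reporter, so that rule could make you discard a good serum.

1. **Write down the expected pattern, including cap cells.** A strong hairpin should deplete escort and early follicle cells and leave cap cells dim or blank, even after rearing at 18°C. The likely reason is that silencing takes less Gal4 than visible fluorescence does. Larval c587 activity may contribute too. Germ cells should keep their signal. The terminal filament presumably does, but this is unverified.

2. **Stain both genotypes together after identical temperature schedules.** The extent of depletion depends on temperature history, and warmer rearing can leave cap cells essentially unstained.

3. **Identify cells without Gal4.** PZ1444 labels cap and escort cells, which you can separate by shape and position. This lets you score the neighbors that GFP misses.

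4. **Compare each type with itself.** Calculate fraction remaining = (knockdown intensity − background) / (control intensity − background). Cap cells may normally hold less antigen than escort cells, so comparing those two would mislead you.

5. **Judge staining quality from germ cells, if they express the antigen.** Using cap cells would make real depletion look like a failed stain.

6. **Repeat with an independent hairpin.** A matching pattern supports the conclusion that the lost signal belongs to the intended protein.

7. **Stain some females before warming them.** Normal-looking ovaries may already be depleted. Gal80ts can limit developmental knockdown, but it will not stop weak activity after the shift.

8. **Record every depleted population.** Later users must attribute phenotypes to that whole set until a second driver or cell-specific rescue, checked by staining, narrows it.

Support for cap cell depletion is qualitative and covers few targets. Weak hairpins or stable antigens may spare these cells, so persistent signal there does not by itself condemn a serum. Map any other driver afresh.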